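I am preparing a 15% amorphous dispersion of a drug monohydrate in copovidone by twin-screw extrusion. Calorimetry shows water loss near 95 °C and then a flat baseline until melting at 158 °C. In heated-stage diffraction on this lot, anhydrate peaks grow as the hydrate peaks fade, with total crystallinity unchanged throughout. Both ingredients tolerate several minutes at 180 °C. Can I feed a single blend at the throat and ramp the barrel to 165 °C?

Patterns like yours arise when a hydrate's lattice reorganizes directly into the crystalline anhydrate as water leaves. One set of peaks replaces the other, and no recrystallization exotherm follows.

A single blend can be a poor choice when dehydration leaves a drug briefly disordered, because it may recrystallize before the polymer softens. That calls for feeding the hydrate into a premelted, cooled carrier just ahead of a kneading block. Your lot remains crystalline throughout, so there is no disorder to capture, and your plan is appropriate.

Weigh the monohydrate as the required dry drug mass divided by (1 − water fraction), blend it with the copovidone, and feed it at the throat. Ramp to 165 °C, place kneading blocks where the polymer has softened, and vent the steam before the die. Watch torque and measure the melt temperature so that it stays within your stability limit.

Inspect the cooled strand under polarized light and assay it for degradation. If crystals survive, adjust mixing, residence time, temperature or loading as you normally would.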